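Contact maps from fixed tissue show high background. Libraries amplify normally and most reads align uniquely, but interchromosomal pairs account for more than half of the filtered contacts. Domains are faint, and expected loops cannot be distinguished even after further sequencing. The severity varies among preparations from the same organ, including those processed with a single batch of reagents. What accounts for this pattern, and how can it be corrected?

The likeliest explanation is random ligation of chromatin from damaged or poorly crosslinked nuclei. These products amplify and align normally, but mostly join different chromosomes, so deeper sequencing adds noise along with signal. Variation within one reagent batch points to tissue handling.

The causes, in order of likelihood, are as follows.

1. Fixation is weak or uneven. Thick pieces remain underfixed inside, so mince to about 1 mm or dissociate first. Fix in fresh 2% formaldehyde for 10 to 15 minutes at room temperature, keeping the ratio of tissue to volume constant. Adding a DSG crosslinking step, typically 3 mM for 40 minutes, reduces background further.

2. Nuclei rupture during processing. Dounce gently on ice, filter, and spin at about 500 g. Limit SDS treatment at 62°C to 5 to 10 minutes. Ligate within intact nuclei, washing after digestion to remove released fragments.

3. Tissue deteriorates before fixation. Fix or snap freeze within minutes of collection, exclude necrotic areas, and put pulverized frozen tissue directly into fixative.

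To distinguish these, run undigested, decrosslinked DNA from good and bad preparations on a gel, and inspect DAPI-stained nuclei after isolation and digestion. Smeared input indicates deterioration, while broken nuclei at isolation indicate mechanical damage. Then spin a digested aliquot and measure DNA in both fractions. Substantial DNA in the supernatant despite good starting nuclei suggests underfixation or excessive SDS or heat.

Test the changes on portions of one specimen, with one to two million read pairs each. Aim for interchromosomal contacts below roughly 25 to 30%, with at least 40% of contacts in cis beyond 20 kb. Include a cultured cell control, since high background there implicates the shared protocol. If tissue remains noisy, purify fixed nuclei through a sucrose cushion or by sorting.

The existing libraries may support coarse compartment analysis, but matrix balancing will not remove this background, and loop analysis needs new preparations.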